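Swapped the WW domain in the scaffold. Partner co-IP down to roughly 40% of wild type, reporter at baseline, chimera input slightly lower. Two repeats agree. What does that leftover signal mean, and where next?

The leftover signal most likely reflects weaker binding that can't support signalling, through either the replacement WW domain or a second contact. The 40% isn't an affinity measurement, and lower input could explain some of the drop. First, subtract the control IP background and normalise partner to the scaffold actually recovered, using unsaturated exposures.

Next, compare wild type, chimera, a WW deletion and a chimera with its binding pocket mutated, all at matched expression.

- If deletion and pocket mutation both remove the signal, the replacement domain binds the partner. Confirm by mutating the partner's proline-rich motif.
- If the signal survives deletion, suspect another contact or bridging by endogenous scaffold. Repeat in depleted cells, then map with truncations if it persists.
- If a tag-only control recovers as much, it is background. Shorten the incubation and try 300 mM salt washes.

Alongside this, titrate wild type down until it recovers as much partner as the chimera, and read the reporter. If that also reaches baseline, a simple threshold could explain the result. If it still signals, the swap probably disrupts something else, such as localisation, geometry or recruitment of another partner. In that case, check localisation, then revisit the junctions or swap only the binding loops. Get a third independent repeat before quoting the percentage.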